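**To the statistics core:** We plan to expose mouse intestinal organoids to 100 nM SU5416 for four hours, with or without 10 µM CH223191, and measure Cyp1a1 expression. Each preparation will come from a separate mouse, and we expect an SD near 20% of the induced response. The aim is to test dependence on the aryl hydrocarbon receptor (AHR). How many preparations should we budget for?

**Reply:** Your sample size rests on how much the inhibitor will remove. When that is guessed from molar excess, ignoring potency and ligand selectivity, the effect can be badly overestimated and the experiment made too small.

CH223191 can barely touch SU5416 at these doses in hepatoma reporter assays, even though the activity requires AHR. Organoids might be similar, in which case a nonsignificant difference could wrongly acquit the receptor. The escape is unexplained and the literature is mixed, so pilot it first. Titrate SU5416 with and without antagonist, using 1 nM TCDD to confirm blockade.

For 80% power at 5% significance, allow roughly 16 × (SD / difference)² independent preparations per group. If 80% of the response remains, which is just a planning guess, you need about 16. If 90% remains, you need about 64. With fewer, report a confidence interval and don't claim no inhibition.

Should the pilot show weak blockade, spend the budget on comparing AHR-deficient and wild-type organoids, which tests dependence directly.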